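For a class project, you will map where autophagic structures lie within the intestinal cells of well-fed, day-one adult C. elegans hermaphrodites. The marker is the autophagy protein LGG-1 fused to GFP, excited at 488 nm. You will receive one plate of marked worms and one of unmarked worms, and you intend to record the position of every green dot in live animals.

**What would mislead you?** Gut granules fluoresce naturally and resemble labeled dots.

**What removes them from the picture?** Brief fixation in 95°C water eliminates most gut autofluorescence in these adults, while tagged LGG-1 remains bright and in place. The ideal duration is uncertain, so first try a few seconds to a minute, cooling promptly.

**How do you decide to use it?** Heat spoils some reporters and reshapes the lumen, so image both strains live and fixed with identical settings. If unmarked guts darken and LGG-1 looks unchanged away from granules, map the fixed animals.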